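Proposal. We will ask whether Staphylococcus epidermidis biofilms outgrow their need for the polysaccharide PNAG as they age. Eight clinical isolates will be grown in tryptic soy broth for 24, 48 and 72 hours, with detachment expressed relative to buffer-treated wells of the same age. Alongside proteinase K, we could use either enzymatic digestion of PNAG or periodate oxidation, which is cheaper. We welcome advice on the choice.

Review. Biomass will change with age, but your age-matched controls allow for that.

My concern is that the central claim would rest on a lack of response. Where a treatment alters a scaffold without taking it apart, an essential scaffold can look like a redundant one.

Periodate sometimes leaves PNAG-dependent biofilms in place, probably because the oxidised backbone remains continuous. Should older biofilms do this while responding to protease, you would report a handover from PNAG to protein when both were still required. Reports conflict, with some groups finding no resistance, so I can't predict your case.

Choose digestion, since neither protease sensitivity nor a good positive control turns periodate resistance into proof of PNAG independence. Specify dispersin B at 20 µg/ml for 30 minutes at 30°C at every age. Include periodate and an anti-PNAG blot in the first run to check whether the two treatments disagree on your producers. Score any age at which both enzymes remove biofilm as mixed.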